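A blank injected into a chromatograph can produce a peptide peak, left over from the previous sample. An acidic peptide can linger in the instrument, so that pure standards read low. Adding the basic protein protamine reduces the loss, possibly by pairing with the peptide's charges.

Nicotine from heated tobacco can also go missing in transit. As successive sticks are sampled through tubing and a filter, its signal shrinks and lags, probably because condensate absorbs it. In both cases, equipment trusted merely to convey a substance withholds some.

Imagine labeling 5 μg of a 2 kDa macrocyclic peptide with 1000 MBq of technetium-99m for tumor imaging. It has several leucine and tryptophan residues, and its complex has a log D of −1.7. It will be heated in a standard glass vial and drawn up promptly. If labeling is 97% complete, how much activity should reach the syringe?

Answering 970 MBq assumes that the container gives everything back, which is least safe when there is little to give. The vial corresponds to the chromatograph or tubing, and hydrophobic residues can anchor the tracer there despite its overall preference for water.

Budget on less than 200 MBq. That figure rests on sparse experience with this tracer, whose losses can be double those estimated from generic surface capacities. To recover more, use silanized glass and raise the peptide to 15 μg, giving about 130 GBq/μmol. The added carrier need not dim the tumor, where uptake can peak at intermediate molar activity. Then measure both the syringe and the drained vial, since recovery may still be incomplete.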